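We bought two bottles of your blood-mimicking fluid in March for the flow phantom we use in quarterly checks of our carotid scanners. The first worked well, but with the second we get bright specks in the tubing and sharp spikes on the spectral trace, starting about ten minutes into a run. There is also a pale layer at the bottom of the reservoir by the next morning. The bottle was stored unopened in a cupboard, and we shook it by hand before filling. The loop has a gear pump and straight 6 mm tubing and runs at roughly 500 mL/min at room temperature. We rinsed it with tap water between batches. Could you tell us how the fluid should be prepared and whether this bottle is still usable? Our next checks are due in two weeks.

The bottle is probably usable. The pale layer suggests that the scattering particles clumped in storage, while the delayed specks and spikes are most likely air, shaken in or introduced by the pump. Circulating clumps can look similar.

To tell them apart, stop the pump and watch the tubing on B-mode. Bubbles rise to the upper wall, whereas clumps sink or linger.

Drain the loop, rinse with deionised water and empty it fully, then flush with a little fluid and discard that, since leftover water upsets the density match that keeps particles suspended. Stir the whole batch, including any sediment in the bottle, on a magnetic stirrer for one to two hours without drawing a vortex. Pass it through a mesh of about 50 µm, then degas under vacuum for 30 to 60 minutes or leave it covered overnight. Stir gently before filling.

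Keep the return below the liquid surface and away from the intake, tighten the pump inlet fittings, and keep that line short and unrestricted. Circulate slowly for 20 minutes to clear air, then test for an hour at 500 mL/min. If spikes return only at full speed, suspect an inlet leak or cavitation.

Try this in the next few days. If the mesh catches much material, or a thick layer returns overnight, send us the lot number and request a replacement in time for your checks.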